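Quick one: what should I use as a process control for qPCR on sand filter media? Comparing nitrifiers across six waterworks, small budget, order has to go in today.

Order salmon sperm DNA and the Sketa22 primers and probe, copying the oligo details from US EPA Method 1611. It's cheap, well established and shouldn't occur in your filters. It also tracks the loss most likely to distort your comparison: DNA sticking to iron and manganese oxide coatings, which can differ greatly between waterworks.

Add the same amount to every sample in the lysis buffer, before bead-beating. About 100 ng per 0.5 g of sand is a reasonable start, adjusted to give a Cq in the low to mid twenties. Put the same spike through a tube without sand as your recovery reference, and include an unspiked blank in each batch. Keep the dose small, because a large one coats the sand and flatters recovery, and freeze single-use aliquots.

Before the main run, try one sample from each works, measuring the extracts neat and diluted tenfold. A shift well short of 3.3 cycles indicates inhibition, so dilute or clean up. A normal shift with low recovery indicates extraction loss, for which a phosphate-rich lysis buffer is the first fix. If you haven't bought an extraction kit yet, FastDNA SPIN for Soil includes one. I'd investigate anything below about 10% recovery, or more than a threefold difference between works, and report recovery alongside the uncorrected counts.

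Free DNA won't tell you whether the nitrifiers lysed, so re-extract a few spent sand pellets to see how much target remains. If you need a whole-cell control and already have a GFP-tagged lab strain, frozen aliquots and a gfp assay cost very little, although loose cells break more easily than biofilm.

If recovery stays low despite phosphate, try detaching the cells and lysing them without the sand, so their DNA meets less oxide. That doesn't help with every material, so compare nitrifier counts and whole-cell recovery both ways, since salmon DNA added at lysis won't reveal cells left on the grains.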